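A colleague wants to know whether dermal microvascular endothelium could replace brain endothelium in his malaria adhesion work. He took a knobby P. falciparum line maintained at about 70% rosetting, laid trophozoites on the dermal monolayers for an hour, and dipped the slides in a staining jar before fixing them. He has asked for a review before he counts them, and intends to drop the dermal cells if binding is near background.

A low count could wrongly condemn cells that can support adhesion. Rosettes probably shield mature infected cells from the monolayer, and jar washing can strip off those that attach. Purified trophozoites aggregate with each other, mechanically broken rosettes reform at once, and heparin can block adhesion itself. He should repeat the work so that contact precedes rosetting, and let gravity do the washing.

1. Seed fibronectin-coated eight-well slides at least 48 hours ahead, aiming for over 70% confluence.
2. Confirm at least 60% rosetting in the preceding cycle, since rings do not rosette.
3. Add 500 µL per well of unpurified, synchronized rings at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium.
4. Incubate overnight at 37°C in 5% CO₂. Use pilot smears to confirm normal growth and time the endpoint to pigmented trophozoites.
5. Remove the chambers and rest the slide face down on small supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes.
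6. Fix for an hour in 2% glutaraldehyde and stain with Giemsa. Most uninfected rosette partners will be lost.
7. Count at least ten preselected fields and divide total bound infected cells by total area in mm². Binding is clustered, so add fields if the estimate is unstable.
8. Immunostain for the rosetting variant of the adhesin PfEMP1 to exclude binding by a nonrosetting minority.

The evidence rests mainly on one line, shielding is an inference, and other laboratories have had mixed results. He should therefore compare ring and trophozoite starts on his own cells, including binding and nonbinding nonrosetting controls at both stages, with identical washes. Primary endothelium may bind fewer cells than immortalized endothelium, and static binding does not establish sequestration in vivo.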